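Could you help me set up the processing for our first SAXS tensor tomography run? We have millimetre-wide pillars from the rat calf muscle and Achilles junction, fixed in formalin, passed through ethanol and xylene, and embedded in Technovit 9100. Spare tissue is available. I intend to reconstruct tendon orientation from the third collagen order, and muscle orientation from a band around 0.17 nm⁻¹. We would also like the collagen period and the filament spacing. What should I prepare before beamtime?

Change both reconstruction bands first. In Technovit 9100, collagen D-period peaks can disappear completely, whereas the myofibril (1,0) and (1,1) peaks broaden and move to about 1.4 times native q. Your muscle band would miss its peak. Your collagen band, near 0.29 nm⁻¹, could collect shifted muscle scattering instead. Tendon's strength does not protect its reflections, and the loss of muscle peaks in ethanol alone does not predict their fate in resin.

1. Measure unprocessed spare tissue, because even that sometimes lacks muscle peaks. Also measure a piece removed after xylene, so you can tell whether a loss occurred during embedding.
2. Run a pilot projection of one pillar at your intended exposure. The figures here rest on sparse bovine evidence, and rat tissue may differ.
3. Divide the reference muscle positions by 0.7. Expect starting values around 0.25 and 0.43 nm⁻¹.
4. Refine those values on summed equatorial sectors. Then fit two Gaussians plus background in each pilot pixel, allowing positions and widths plenty of freedom.
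5. Verify that the positions have a ratio near √3 and that the scattering is perpendicular to the fibres. Set your reconstruction bands around these measured peaks.
6. Sum meridional profiles over the anatomical tendon and look for orders n at q = 2πn/D, with D around 64–67 nm. If there are none, drop any reconstruction or segmentation based on collagen peaks. Do not conclude that the tendon is diseased or lacks collagen.
7. If the orders survive, fit the fifth and sixth, since the third can overlap muscle peaks. A raised sixth-to-fifth intensity ratio points to dehydration.
8. Calculate lattice spacings as d = 2π/q and describe them as altered by processing. They will probably be about 30% below native.

For the collagen period, keep some spare tissue in formalin alone. If it must be embedded, use paraffin after brief fixation, and expect weaker peaks and a period about 2% shorter.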